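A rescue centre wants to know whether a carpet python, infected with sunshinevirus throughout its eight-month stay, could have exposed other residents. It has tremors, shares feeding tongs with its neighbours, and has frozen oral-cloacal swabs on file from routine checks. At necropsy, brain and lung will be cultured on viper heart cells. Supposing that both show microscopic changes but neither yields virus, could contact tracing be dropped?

This plan treats the most diseased organs as the best test of infectiousness. But lesions record past harm, and a persistent agent may be leaving the body by way of quite different sites.

In long-infected carpet pythons, brain and lung cultures fail despite brain lesions and lung inclusions, for reasons not established. Two negatives would give false reassurance, and exposed snakes could go untested.

Tracing should continue, and the cultures should go to specimens that do yield virus. Select the archived swab with the greatest qPCR load, clarify it, filter it at 0.45 µm and culture it with antibacterials and antifungals. Confirmed growth would demonstrate infectious shedding on that date. Use pooled liver and kidney for the other culture, as a second chance to confirm infection.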